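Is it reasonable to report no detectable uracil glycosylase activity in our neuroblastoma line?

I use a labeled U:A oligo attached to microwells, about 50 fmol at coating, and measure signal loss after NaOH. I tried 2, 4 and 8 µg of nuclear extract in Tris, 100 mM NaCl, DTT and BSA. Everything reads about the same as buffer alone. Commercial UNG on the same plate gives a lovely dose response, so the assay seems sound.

Reporting that would risk labeling an active extract as inactive. Your positive control shows that UNG can cut uncovered DNA, but in the sample wells the oligo is probably buried under other nuclear proteins. All your loads exceed the rough 0.5 µg mark beyond which extra extract tends to inhibit. That mark is only loosely established, so test your own wells: incubate with extract, add excess UNG, then apply NaOH. Poorer cleavage than with UNG alone points to blocked access.

The fix is to supply decoy DNA. Rerun with 1 µg/ml herring sperm DNA throughout, including the UNG curve, and try 0.5, 1, 2 and 4 µg of extract. Your existing NaCl and BSA will not reliably do this job.

Describe the standards' remaining signal by y = A·exp(−Bx) + C, then get activities from x = −ln[(y − C)/A]/B for points away from the plateau. They should now scale with protein. If they sag at the top, titrate the competitor there. Also verify that a lesion-free oligo stays whole and that uracil glycosylase inhibitor removes most activity, as expected if UNG dominates.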